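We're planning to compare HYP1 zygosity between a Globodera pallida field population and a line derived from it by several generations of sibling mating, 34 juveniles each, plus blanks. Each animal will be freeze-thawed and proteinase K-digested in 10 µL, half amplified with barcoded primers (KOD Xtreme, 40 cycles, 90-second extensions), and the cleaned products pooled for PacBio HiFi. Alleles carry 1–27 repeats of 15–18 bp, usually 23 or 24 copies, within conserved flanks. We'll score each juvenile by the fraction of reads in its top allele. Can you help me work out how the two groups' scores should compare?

A homozygote should score near 1, less some slippage and sequencing error, and a heterozygote near 0.5 or a little above.

Could preferential amplification over 40 cycles make heterozygotes look homozygous? That would take roughly a tenfold skew. Your common alleles differ by just 15–18 bp, share conserved flanks and have ample extension time, so they should amplify almost equally. Half a juvenile also supplies roughly hundreds of genome copies, making chance dropout unlikely. An occasional very short allele could be favoured over a long partner, but that affects a minority of animals under the same protocol in both groups, and would not erase the contrast.

Sibling mating removes about half the starting heterozygosity by three generations and two-thirds by five, although one locus in one line can drift well away from that average.

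Expect the inbred line to score higher, with most juveniles near 1 and the field sample containing more at roughly 0.5–0.65. Compare the proportions in those two clusters using Fisher's exact test.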